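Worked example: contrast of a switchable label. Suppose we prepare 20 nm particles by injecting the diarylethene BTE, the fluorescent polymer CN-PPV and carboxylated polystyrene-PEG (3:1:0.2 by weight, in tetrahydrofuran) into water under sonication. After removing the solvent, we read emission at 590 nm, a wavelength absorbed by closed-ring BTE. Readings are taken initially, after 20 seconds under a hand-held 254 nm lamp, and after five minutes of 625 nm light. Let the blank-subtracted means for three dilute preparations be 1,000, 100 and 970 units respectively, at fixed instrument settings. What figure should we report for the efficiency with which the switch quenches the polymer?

Open-ring BTE does not absorb at 590 nm, so the initial reading of 1,000 units represents the unquenched polymer. Ultraviolet light closes the ring, creating an absorption band that overlaps the CN-PPV emission. Because the two are packed together in a 20 nm particle, the excited polymer can transfer its energy to nearby closed-ring BTE, and the fluorescence falls. Red light reopens the ring and removes the quencher.

The quenching efficiency is the fraction of the initial emission lost in the off state:

E = 1 − (100/1,000) = 0.90.

Before crediting all of that to the switch, we should ask whether the 254 nm lamp simply bleached the polymer, since this would also lower the signal. The third reading settles the matter. Bleaching is permanent chemical damage that 625 nm light would not repair, whereas quenching by BTE is reversible. The signal returns to 970, so 870 of the 900 lost units come back. Only 30 units, or 3% of the starting signal, remain to be explained by bleaching, incomplete ring opening or measurement variation.

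Even if all 30 units were lost to bleaching, the surviving polymer would have an unquenched signal of 970, and the efficiency would be:

E = 1 − (100/970) = 0.897.

That differs by about 0.3 percentage points, which is too little to alter the reported figure.

We should report a quenching efficiency of **90%**, corresponding to a tenfold on/off contrast, with fluorescence recovering to 97% of its initial value under red light.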